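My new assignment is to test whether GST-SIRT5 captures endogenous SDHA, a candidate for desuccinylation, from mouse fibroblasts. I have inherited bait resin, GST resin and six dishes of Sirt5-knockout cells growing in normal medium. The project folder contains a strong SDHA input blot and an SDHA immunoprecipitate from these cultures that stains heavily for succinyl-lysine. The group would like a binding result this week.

With a deacylase as bait, my first question is whether the prey will still carry its modification at harvest. When the cell's own enzyme has removed it, a real substrate can bind poorly despite a good input, and the cultures need a day in nicotinamide beforehand. These fibroblasts, however, lack SIRT5, the main mitochondrial desuccinylase, and their SDHA is already heavily succinylated under the conditions I will use. I can harvest today and do an ordinary pull-down.

First I'll rinse the dishes with cold PBS and scrape into 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. After 30 minutes on ice, I'll spin at 14,000 × g for 10 minutes, measure protein in the supernatant and save some as input. I only need to revisit extraction if SDHA stays in the pellet.

Next I'll mix about 500 µg of lysate with 30 µg of immobilized GST-SIRT5, and an equal portion with GST resin. Both tubes will rotate overnight at 4°C. I won't add NAD⁺, since that would allow the bait to desuccinylate whatever it catches.

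Tomorrow I'll wash each resin five times in the same buffer, elute in SDS sample buffer and blot for SDHA beside a known fraction of the input. A total protein stain will tell me whether the two resins carried comparable amounts of protein.

If SDHA is reproducibly enriched over GST alone, I'll report binding. If it is absent, I'll check bait folding and wash stringency before reporting no detectable capture under these conditions. Whether SIRT5 actually removes succinyl groups from SDHA is a separate question, for which I would set up a direct reaction with and without NAD⁺.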